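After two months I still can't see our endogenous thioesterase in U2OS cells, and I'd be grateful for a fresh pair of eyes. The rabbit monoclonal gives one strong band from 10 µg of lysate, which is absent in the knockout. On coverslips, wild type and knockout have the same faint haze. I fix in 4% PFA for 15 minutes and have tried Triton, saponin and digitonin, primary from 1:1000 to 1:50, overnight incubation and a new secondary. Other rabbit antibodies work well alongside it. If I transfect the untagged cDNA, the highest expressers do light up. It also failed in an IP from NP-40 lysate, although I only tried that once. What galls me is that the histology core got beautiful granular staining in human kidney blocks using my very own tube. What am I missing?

My best bet is that your antibody sees an epitope that is buried in the folded protein. It works after SDS and in paraffin sections, which almost certainly had heat retrieval, but fails in native IP and PFA-fixed cells. Changing mild detergents wouldn't unfold the protein, and your highest expressers may simply contain enough misfolded material to show.

Fix as usual, then replace permeabilization with 30 minutes in 5% SDS, 10 mM Tris, 1 mM EDTA, pH 9, followed by five minutes at 95°C, keeping the coverslips submerged. Cool, wash at least three times in PBS, block and stain overnight at about 1:200. This can unmask the thioesterase APT1, though results vary between labs, so check it against your knockout. If APT1 is yours, co-stain mitochondria, since its familiar Golgi pattern may come from fluorescent protein tags.

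Also ask the core for their retrieval buffer, heating time and detection system, and copy the retrieval. Otherwise, heat fixed coverslips at 95°C for 10 to 20 minutes in 10 mM Tris, 1 mM EDTA, pH 9, or 10 mM citrate, pH 6. Let them cool in the buffer for 20 minutes, permeabilize with Triton and stain as above. Use poly-L-lysine coated glass and avoid a rolling boil so the cells stay on.

I'd compare these with an unheated Triton control, using wild type and knockout for each. Add a pair treated with 1% SDS in PBS for five minutes after fixation, washed thoroughly, and another fixed in methanol at -20°C for ten minutes. Either can expose the epitope without heat. Judge by the difference between genotypes at identical exposure, since retrieval can raise background too. Harsh treatment may also extract soluble protein, so faint cytosolic staining doesn't exclude a pool there.

The next possibility is abundance. Kidney may express far more than U2OS, and the core probably used amplified HRP detection, although your strong blot makes this less likely. If retrieval gives little or no specific signal, add tyramide amplification after quenching peroxidase. Kidney tubules can also give convincing granular background, particularly with biotin detection, so ask to see their negative control.

To test the folding explanation separately, boil lysate in 1% SDS, dilute tenfold into NP-40 buffer and repeat the IP beside a native sample. Recovery only after denaturation would strongly support it. If staining still fails, move to an antibody validated for native IP, or knock in a small tag away from any targeting signals.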